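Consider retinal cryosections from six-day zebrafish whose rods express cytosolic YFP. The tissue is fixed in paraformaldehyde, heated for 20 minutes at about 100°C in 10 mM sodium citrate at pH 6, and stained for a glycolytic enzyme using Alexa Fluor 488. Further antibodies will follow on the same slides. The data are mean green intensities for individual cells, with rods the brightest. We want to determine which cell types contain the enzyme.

Reading brightness as enzyme would credit rods with a protein they might lack entirely. At fixed exposure, the light from a cell adds up as

I = S + N + B + fR,

where S is specific staining, N is nonspecific staining, B is background including autofluorescence, R is the original reporter signal, and f is the fraction surviving treatment.

The hasty reading assumes f = 0. That can hold for GFP, but YFP and DsRed can endure boiling and lithium borohydride alike. Because enzyme and reporter both fill the cytoplasm, the image cannot separate S from fR. Only reporter-negative cells escape the ambiguity, and they still require antibody validation. The procedure follows from this.

1. Measure fR. No general value is established: the evidence is qualitative, covers few larval lines, and differs among labs. Image unstained sections before and after the exact treatment at the staining exposure. Afterwards they give B + fR, while treated non-transgenic siblings give B.
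2. Unless those values match, measure the enzyme where R is zero, meaning in far-red or in non-transgenic siblings. This is the decisive step. Green remains a rod marker in every round.
3. In a GFP line where they do match, reuse green. Apply anti-GFP last, since its signal may resist removal.
4. Each round can add a leftover dye term, so test each dye's removal and image afterwards. Lithium borohydride at 1–2 mg/ml, for 30 minutes under white light, bleaches CoraLite dyes and weakens Alexa Fluor 488 and 647. For 555, use 60°C citrate for 20–30 minutes.
5. Schedule weak targets early and persistent labels late. With same-host primaries, follow the first round with direct conjugates only. Register by DAPI.
6. Omit the primary in the same reporter line. Accept rod expression only if the signal from step 2 depends on the primary.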